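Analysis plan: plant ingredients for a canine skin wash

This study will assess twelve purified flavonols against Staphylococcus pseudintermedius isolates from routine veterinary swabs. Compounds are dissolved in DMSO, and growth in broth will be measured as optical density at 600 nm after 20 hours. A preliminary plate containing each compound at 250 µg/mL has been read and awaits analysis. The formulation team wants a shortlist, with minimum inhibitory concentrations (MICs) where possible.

No compound will be excluded or assigned "MIC > 250" from the preliminary plate. In the related S. aureus, a flavonol can stop growth at one concentration and fail at double or quadruple that amount. Other flavonols act only at higher doses or kill with no regrowth. Evidence for reversal is limited and inconsistent across laboratories, so we will test whether it occurs in our isolates.

Each compound will receive a seven-step twofold series spanning 8–512 µg/mL at a fixed DMSO concentration. Every well will be scored separately, using cell-free blanks:

Percent inhibition = 100 × [1 − (test − compound blank)/(solvent control − medium blank)].

Reaching 50% at any concentration will qualify a compound for the shortlist. We will neither pool doses nor impose a sigmoid curve.

Shortlisted compounds will be retested from 2 to 512 µg/mL, and lower if the first well is inhibited. The MIC will be the lowest concentration that reproducibly prevents growth, and any growth above it will be reported too. Apparent reversals will be repeated with hourly readings over 24 hours.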